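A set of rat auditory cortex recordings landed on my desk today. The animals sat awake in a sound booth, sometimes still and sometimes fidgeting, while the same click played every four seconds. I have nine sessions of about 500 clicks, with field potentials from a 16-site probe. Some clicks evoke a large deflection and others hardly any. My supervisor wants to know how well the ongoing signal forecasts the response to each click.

I need two predictors, voltage level and synchronization, and the main decision is how to define the second. The customary ratio of 1–5 Hz to 1–50 Hz power comes from anesthesia. Waking states differ at higher frequencies too, and in awake mouse barrel cortex that choice can cost about a third of the predictable variance. A more flexible model cannot recover what the ratio throws away. The benefit is not established for rat auditory cortex, so I will fit the band and test it in each session.

1. I will lock away 30% of the trials.
2. On one channel near layer 4, I will take the first 25 ms of the response, subtract onset voltage, and fit two principal components to the training trials. I should confirm that this window covers the early click response.
3. Level will be the mean over the final 10 ms before the click minus the mean from 1000 to 200 ms before it. Any filtering must be causal, so that the response cannot leak backward.
4. From the two seconds before each click, I will compute R(a,b) = power(a to b Hz) / power(1 to 50 Hz). Lower limits will be 1, 2 and 4 Hz, and upper limits will run from 5 to 45 Hz. Stopping near 10 Hz could easily miss the optimum.
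5. For every band, a support vector machine will classify each component weight into quintiles from level and R, and predict that quintile's mean.
6. Five-fold cross-validation within the training trials will pick the band.
7. I will score that band and 1–5 Hz on the locked trials as 1 − (summed squared prediction error / summed squared deviation from the mean response). I will believe a gain if it exceeds two resampling standard errors and shuffled trials predict nothing.

Each score goes to my supervisor with its band. The other fifteen sites can wait until this is done.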